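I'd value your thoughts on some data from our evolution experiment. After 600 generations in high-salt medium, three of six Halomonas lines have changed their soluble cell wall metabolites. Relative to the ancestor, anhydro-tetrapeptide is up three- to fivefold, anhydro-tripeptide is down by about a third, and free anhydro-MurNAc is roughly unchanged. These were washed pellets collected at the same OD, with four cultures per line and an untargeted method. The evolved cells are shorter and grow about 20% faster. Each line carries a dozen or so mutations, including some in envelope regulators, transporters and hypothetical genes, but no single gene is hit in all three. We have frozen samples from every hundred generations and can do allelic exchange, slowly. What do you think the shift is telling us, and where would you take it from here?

The pattern suggests less trimming of tetrapeptide to tripeptide, either by an LdcA-type recycling enzyme or by L,D-transpeptidases and carboxypeptidases acting on the wall. These fragments inherit the wall's composition, so they can't distinguish the two alone. Steady anhydro-MurNAc argues mildly against a general rise in turnover, though pools don't measure flux. Different mutations could converge on that trimming, but the shift might also just accompany faster growth and smaller cells.

I'd save allelic exchange for last and work in this order:

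- Search your existing data for UDP-MurNAc-tetrapeptide, which would favor reduced LdcA activity because Mpl reuses the untrimmed peptide. Its absence is less decisive, since Halomonas Mpl may not accept tetrapeptide. Confirm the main peaks with standards or MS/MS.
- Check whether the three unshifted lines are also shorter and faster. If so, growth alone is an unlikely explanation.
- Compare the ancestor and evolved lines at two salinities and several points in exponential growth. Normalize to protein, since cell size affects OD, use isotonic washes to avoid leakage, and sample the medium.
- Analyze the sacculi. Fewer tripeptides and 3-3 crosslinks implicate wall remodeling, while an unchanged wall points toward recycling or transport.
- Profile the frozen series and genotype clones around each shift, grouping mutations by pathway and including promoters and insertion sequences.

Then revert the best candidate in one evolved line and introduce it into the ancestor. Measure metabolites and competitive fitness at high and low salt, which tests whether that mutation causes the shift and is a salt adaptation. If the compartment remains unclear, delete the importer gene ampG in both backgrounds and compare cells and medium. A persisting difference suggests a change before import.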